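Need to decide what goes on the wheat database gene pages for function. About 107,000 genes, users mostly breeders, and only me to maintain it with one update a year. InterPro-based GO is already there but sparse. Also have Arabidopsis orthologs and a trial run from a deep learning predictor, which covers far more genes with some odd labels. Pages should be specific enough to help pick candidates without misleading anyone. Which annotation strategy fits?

I'd keep InterPro as the base, add annotations transferred from orthologs, and leave the deep learning labels off the default pages for now. That adds useful detail with a pipeline one person can rerun annually.

Transfer only experimentally supported GO terms, and add rice, which is often a better guide to grain and architecture traits. Ensembl Plants provides both sets of orthologs. Treat the A, B and D homoeologs as a group so that one-to-one filters don't discard them, and show only family-level descriptions for large expanded families such as NLRs.

On each page, lead with a plain description and its evidence, such as "shown in wheat", "inferred from rice ortholog" or "contains this domain". Leave unknown genes marked as unknown. A short curated list of cloned genes, including Rht, Vrn, Ppd and the resistance genes, is the best use of your manual effort. Links to homoeologs, tissue expression and TILLING mutants will often help breeders more than extra GO terms.

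The predictor is worth offering as a clearly marked optional panel if users need leads for otherwise blank genes. Deleting whole non-plant branches to remove odd labels also loses some real plant terms. Instead, allow terms experimentally supported in any green plant, plant-only terms and their ancestors, reviewing conflicts with taxon constraints and hiding animal ancestors. Replace other predictions with their most specific allowed ancestors, keeping the originals on record. This may not improve accuracy, so test it and set a score cutoff using roughly 100 characterized genes outside its training set.

At each update, record source versions and check that 20 familiar genes still read correctly before publishing.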